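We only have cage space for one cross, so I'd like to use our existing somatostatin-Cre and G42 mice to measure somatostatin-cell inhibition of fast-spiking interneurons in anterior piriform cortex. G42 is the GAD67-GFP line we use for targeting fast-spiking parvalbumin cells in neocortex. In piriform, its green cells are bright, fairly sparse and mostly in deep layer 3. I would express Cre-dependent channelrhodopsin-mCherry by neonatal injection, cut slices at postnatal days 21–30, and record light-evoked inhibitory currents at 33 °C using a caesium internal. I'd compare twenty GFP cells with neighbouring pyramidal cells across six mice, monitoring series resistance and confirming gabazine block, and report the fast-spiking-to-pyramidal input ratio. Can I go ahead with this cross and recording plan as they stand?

The proposed measurement is the light-evoked current in green cells relative to that in nearby pyramidal cells. Calling it a fast-spiking-to-pyramidal ratio requires both that the currents are sound and that the green cells are fast-spiking.

The currents are well provided for. Caesium and series resistance monitoring limit clamp errors, and gabazine confirms GABA-A transmission. Comparing neighbours largely controls for variable viral expression, and three weeks should allow adequate channelrhodopsin expression. A green cell that also expressed Cre would reveal itself through mCherry and a gabazine-resistant photocurrent.

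Cell identity is less secure. GFP reports the activity of a GAD67 transgene, whose restriction to parvalbumin cells in neocortex is a peculiarity of the line. It is not driven by the parvalbumin promoter, and that selectivity need not carry over to three-layered olfactory cortex. Bright, sparse cells in deep layer 3 could be fast-spiking, but that layer also contains regular-spiking multipolar and other interneurons. Piriform fast-spiking cells also occur in layer 2 and upper layer 3, so the described distribution raises the possibility that the line misses many of them or labels another class.

Nothing in the recordings would expose this. Caesium blocks the potassium channels needed for narrow spikes and rapid firing, removing the very property that defines the target. Twenty cells could yield a precise ratio assigned to the wrong cell type. Switching to potassium would allow identification, but would compromise the voltage clamp and reveal an unsuitable line only after the single cross had been spent. Parvalbumin staining alone would be less decisive, since the claim concerns firing and the protein can be weakly expressed at these ages.

The question can instead be settled in a few recording days with G42 animals from the existing colony, without another cross.

I would therefore hold the cross until about fifteen to twenty green cells in anterior piriform have been recorded at postnatal days 21–30 with a potassium internal, assessing spike width, maximum rate and adaptation. If nearly all are fast-spiking, the cross and caesium recordings can proceed unchanged. If they are not, G42 should not get the cage, and the targets should be labelled another way in the somatostatin-Cre mice.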